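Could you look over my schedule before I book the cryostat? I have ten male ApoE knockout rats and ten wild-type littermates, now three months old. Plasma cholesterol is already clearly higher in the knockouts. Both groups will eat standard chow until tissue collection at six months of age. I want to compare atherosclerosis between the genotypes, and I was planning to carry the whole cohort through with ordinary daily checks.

Your high cholesterol readings arise because knockouts clear lipoproteins poorly. On a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), that defect can suddenly kill them all within two weeks, apparently through lung edema, while wild-types last months. Even milder enriched diets need survival pilots.

Yours eat chow, so proceed as scheduled. Stain ten frozen root sections, about 180 µm apart, with Oil Red O, and compare each rat's mean plaque percentage between genotypes. Expect mild lesions. Reports vary across labs, so check that against your slides and colony records.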